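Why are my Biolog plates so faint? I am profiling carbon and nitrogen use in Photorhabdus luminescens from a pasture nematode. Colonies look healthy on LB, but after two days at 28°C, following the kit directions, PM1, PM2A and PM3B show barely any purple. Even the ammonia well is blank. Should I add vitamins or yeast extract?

Replace the inoculating fluid first. IF-0a is reported to hinder both respiration and growth in this genus, and trying supplements alone can make inhibition look like a nutritional requirement. Vitamins should be unnecessary at 28°C. Your ammonia well may stay blank regardless, because the strains tested so far did not use inorganic nitrogen. Try glutamine or glutamate as your positive control.

Make modified M9 with no ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A, at pH 6.8. For PM1 and PM2A, add 0.05% w/v Casamino Acids. For PM3B, add only 20 mM D-mannose.

Swab 48-hour colonies into the matching mix to 85% transmittance, then bring 0.12 mL to 12 mL with that mix. Pipette 100 µL per well, follow triplicate plates for 48 hours, and trust only curves that reliably beat the negative control.

This advice rests on a single lab's work, so run both fluids side by side with identical dye and inoculum, giving each mannose and Casamino Acids. Less color in IF-0a points to the fluid.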